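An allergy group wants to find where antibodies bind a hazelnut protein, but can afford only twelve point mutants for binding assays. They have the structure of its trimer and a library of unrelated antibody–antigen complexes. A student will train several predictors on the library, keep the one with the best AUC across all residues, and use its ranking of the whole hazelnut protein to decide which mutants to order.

A hasty shortlist would rest on a weakened ranking, because the seemingly fair comparison of epitopes with other exposed residues discards much of the useful signal.

**Question 1. Which residues should the student compare?**

Label residues within 4 Å of antibody as epitope, and use all others, buried ones included, as background. Do not filter or match by accessibility. Within training folds split by homology, down-weight redundant sequences, add pseudocounts and calculate L(a) = log[p_epitope(a)/p_background(a)] for each amino acid a.

This choice matters most. Epitopes differ strongly from cores but only weakly from other surface. Stricter filtering loses more, and a separate exposure term does not fully repair the loss, probably because regional composition carries information that geometry misses.

**Question 2. How does the table become a ranking?**

Use the biological assembly without antibody, here the trimer, so that subunit interfaces do not look exposed. Around each residue, sum L over all residues within Cα distance k, weighting by 1 − 0.8d/k at distance d. Search k from 4 to 28 Å, expecting a wide optimum of roughly 22 Å. Skip smoothing along the sequence.

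Then calculate (1 − α) × sum + α × exposure, tuning k and α within the training folds. Start with the negated neighbour count in the half-sphere facing the side chain, and judge alternative exposure measures by their combined performance. Expect exposure to add only about 0.01 AUC.

**Question 3. What should be checked before ordering mutants?**

Compare the sum, exposure and their combination on identical folds, removing each antigen's other known epitopes from its negatives. Calculate AUC per antigen, average within families and pair comparisons by family. Accept a filtered table only if it wins. Inspect confident false positives for missing subunits, glycans or membrane, then choose mutants from the best-scoring hazelnut patches.

High scores partly reflect surface recognition, so they do not establish antibody preference. If the task narrows to ranking exposed residues alone, the better background is unsettled, and both tables should be compared by surface-only AUC.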